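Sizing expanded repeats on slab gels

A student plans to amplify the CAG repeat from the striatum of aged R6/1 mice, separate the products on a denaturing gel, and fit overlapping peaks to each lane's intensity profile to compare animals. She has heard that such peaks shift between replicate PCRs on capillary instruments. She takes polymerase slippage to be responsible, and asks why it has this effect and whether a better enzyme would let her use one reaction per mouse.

The effect is better established than her explanation. In capillary traces from this tissue, local peaks vary somewhat in height and position between reactions, even with about 10,000 genomes, while the regular spacing remains. Slippage in the early cycles could play a part. It could also be that few templates actually amplify, giving each tube a different sample of lengths, or that sizing and fitting introduce the differences. Shifting peaks alone do not distinguish these accounts, so she cannot assume that a new enzyme or a gel removes the variation.

She should amplify one expanded extract in six to eight independent reactions, using her intended enzyme and input, and measure every lane alike. Single reactions with spot checks are justified if the peaks recur with scatter well below the differences she seeks.

Otherwise she can report only group averages, or try at least three to five reactions per mouse, a provisional number. It rises to (s/d)² if that is greater, for a measured standard deviation s and a required standard error d. Each peak is then reported with its means, standard deviations and frequency of detection. Her first gel should therefore carry replicates from a single mouse.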